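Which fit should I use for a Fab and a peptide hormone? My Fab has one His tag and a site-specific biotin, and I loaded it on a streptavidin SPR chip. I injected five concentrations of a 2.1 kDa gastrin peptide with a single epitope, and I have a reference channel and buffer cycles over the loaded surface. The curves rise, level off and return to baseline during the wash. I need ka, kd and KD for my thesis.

Best answer: SPR response follows mass, so losing 1% of a 50 kDa Fab would erase about a quarter of your peptide's maximum signal. That matters when a Fab hangs from an anti-His surface by one tag, because antigen binding can apparently trigger extra release that buffer cycles cannot reproduce. The curves then sag or finish below zero, and the two phases need separate fits.

Your Fab, however, is held by biotin on streptavidin. Its His tag plays no part in the attachment, so the standard analysis applies.

Subtract the reference channel, then subtract the buffer cycles. Fit all five concentrations globally to a 1:1 model, with shared ka, kd and Rmax:

dR/dt = ka × C × (Rmax − R) − kd × R

Here R is the response and C is the molar peptide concentration, which is zero during the wash. Use the complete curves, let dissociation decay to zero, and calculate KD = kd/ka. Check that the residuals scatter evenly, and state in your thesis that you measured a biotin-captured Fab.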